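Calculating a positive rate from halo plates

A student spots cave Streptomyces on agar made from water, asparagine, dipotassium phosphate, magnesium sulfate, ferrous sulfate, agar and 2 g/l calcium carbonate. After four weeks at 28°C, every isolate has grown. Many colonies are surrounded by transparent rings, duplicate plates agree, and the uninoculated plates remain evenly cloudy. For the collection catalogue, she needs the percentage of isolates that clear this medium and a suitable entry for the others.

Halo counts can seriously understate dissolution by cave Streptomyces when minimal agar contains glucose, which may suppress clearing despite healthy growth. This recipe contains no added sugar, so that concern does not arise, and the ordinary calculation is correct. Divide the number of isolates with halos by the number tested and multiply by 100. Give the result with the recipe, temperature and incubation time. Enter the remaining isolates as showing no detectable dissolution on this medium. The student can complete the catalogue from the plates she already has.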